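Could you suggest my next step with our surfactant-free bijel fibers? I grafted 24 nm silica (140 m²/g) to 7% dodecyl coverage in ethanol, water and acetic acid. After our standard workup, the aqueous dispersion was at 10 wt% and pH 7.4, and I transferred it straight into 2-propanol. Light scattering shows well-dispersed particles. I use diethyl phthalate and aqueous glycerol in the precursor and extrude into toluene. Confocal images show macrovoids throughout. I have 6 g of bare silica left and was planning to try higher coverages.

The usual approach is to tune the silane coverage, and its flaw is that it can overlook particle charge. When acid-grafted silica goes into alcohol after only three water washes, it leaves the water near pH 3 and can give domains about ten times coarser, with little change in contact angle. Your dispersion, however, was at pH 7.4 just before transfer. It is already in the right range, so go ahead with your coverage series. Macrovoids are consistent with too little grafting at 7%.

1. Divide the silica into three 2 g portions and aim for 13%, 15% and 17%. I would stop there for now, since structures tend to coarsen again around 20%.
2. Work out each dose as coverage × mass × specific area × silanol density / Avogadro's number. Assuming 4 silanols/nm², you need 0.24, 0.28 and 0.32 mmol of silane.
3. Graft at 70 °C in your existing mixture. Keep the aqueous workup exactly as it is, with the same final readings, so that coverage is the only variable.
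4. Pellet each portion and take it up in 2-propanol twice, ending at 30–40 wt% solids. Repeat the light scattering to make sure the particles are still close to their primary size.
5. Load each precursor with 16 wt% particles. Keep the liquids near the critical composition, about 43% 2-propanol, 21% diethyl phthalate and 36% aqueous glycerol (30 wt%) by volume, and extrude into toluene as before.
6. Compare confocal pore sizes along the entire fiber radius. If you image in hexane, include 5 vol% pentanol and saturate it with cetyltrimethylammonium bromide to keep the fibers intact. Reserve that mixture for imaging.

Choose the coverage that removes the macrovoids and gives a fine core as well as a fine edge. Occasional larger water cavities can remain in a good network. I would expect the upper end of your series to work best, but the optimum may differ between silicas, so let the images decide.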